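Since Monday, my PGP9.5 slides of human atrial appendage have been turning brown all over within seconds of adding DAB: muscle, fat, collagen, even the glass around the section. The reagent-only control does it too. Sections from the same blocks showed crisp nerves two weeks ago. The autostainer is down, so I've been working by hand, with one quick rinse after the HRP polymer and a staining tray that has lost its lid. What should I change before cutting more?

Wash much more thoroughly after the HRP polymer, and cover the tray. Instant browning that includes bare glass most likely means polymer is being left behind, probably with some drying onto the slide. The reagent-only control clears your primary antibody, and tissue peroxidase wouldn't stain glass, so your blocks should be fine.

Give the slides three five-minute washes in TBS with 0.05% Tween 20 after both the primary and the polymer, using a Coplin jar with gentle agitation and fresh buffer each time. For incubations, a lidded food box with wet paper towels works well, with the slides level and raised above the towels. Use enough reagent to cover the section generously, usually 150 to 200 µl, and keep to the kit's polymer time. Drain and refill one slide at a time so none sits dry.

The other possibility is DAB contaminated with polymer, which happens easily when pipettes or tubes are shared during manual staining. Before using any tissue, put a drop of working DAB on a clean slide. It should stay nearly unchanged for several minutes. If it darkens quickly, make it fresh in a new tube with clean tips, away from bleach, and replace the stock if that also turns. Then take two blank slides through blocking, polymer and DAB, one with your current routine and one covered and properly washed. If only the first browns, you've confirmed both the cause and the fix.

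Next, cut just two sections from a block that worked, and run one with primary and one without. Develop under the microscope, expecting nerves to emerge over a few minutes while the negative stays clean. If background persists, make fresh wash buffer and try another polymer bottle. If it is confined to red cells and granulocytes, renew the peroxidase block with 3% hydrogen peroxide for ten minutes.

Once that pair looks right, cut the rest. The brown slides aren't worth rescuing, because the DAB deposit won't wash out.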